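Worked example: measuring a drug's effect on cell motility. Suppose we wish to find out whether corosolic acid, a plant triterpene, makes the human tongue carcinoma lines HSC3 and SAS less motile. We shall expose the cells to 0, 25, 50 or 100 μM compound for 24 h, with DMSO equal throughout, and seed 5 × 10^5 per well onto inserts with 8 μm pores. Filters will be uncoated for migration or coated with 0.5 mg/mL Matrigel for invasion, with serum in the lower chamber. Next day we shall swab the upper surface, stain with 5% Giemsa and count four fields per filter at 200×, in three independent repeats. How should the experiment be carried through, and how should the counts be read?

Suppose the counts fall neatly with dose, the DMSO controls migrate well, and the conclusion of reduced motility proves wrong. The unseen step would be survival. A stained cell beneath the filter must have lived, attached and crossed, and swabbing discards the evidence about those that did not.

That failure is likely here. Corosolic acid typically kills cultured carcinoma cells at roughly 10 to 40 μM over a day or two, depending on line and serum. The lowest dose is already in that range, and 50 and 100 μM will probably kill most cells. Losing half the cells would halve the count with no change in motility. Seeding equal numbers of dye-excluding cells only partly helps, because cells committed to apoptosis can pass that test and die overnight. Uncoated filters suffer the same loss, so they cannot control for it.

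The work should therefore begin with a viability curve for each line, from about 1 to 25 μM, covering the 24 h exposure and the following day under matching serum conditions. Doses retaining at least roughly 90% of control viable cells, probably around 10 μM or below, should go onto the inserts. Equal live numbers should be seeded, with parallel wells measuring attachment and survival at the endpoint.

At the planned doses, counts will probably drop steeply, largely through toxicity, and cannot establish reduced motility. Fewer crossing cells at a verified nontoxic dose would support that claim, and a proportionally greater fall on Matrigel would suggest an additional effect on invasion.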